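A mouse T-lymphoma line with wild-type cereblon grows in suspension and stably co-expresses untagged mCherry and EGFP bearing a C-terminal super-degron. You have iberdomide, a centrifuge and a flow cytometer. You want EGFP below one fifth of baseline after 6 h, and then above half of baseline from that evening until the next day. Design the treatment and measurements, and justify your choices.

Model answer: Differences in overall expression between samples are an obvious worry, but the mCherry reference corrects for them. The harder requirement is that the intervention must be undone on schedule. Choosing its strength by the initial effect alone encourages excess, because the cost appears only later: the response levels off with dose, while its persistence after withdrawal may keep growing.

Here, weak recruitment by mouse cereblon invites a generous dose of iberdomide. That would meet the depletion target and jeopardise the recovery target. After 0.1–1 μM, EGFP rises 3 h after washout but declines again by 6 h, regardless of a second wash, possibly because drug remains in the cells.

The appropriate dose is about 10 nM for 6 h. This works almost as fast, leaves 11–16% of the reporter, and permits recovery to around 70% at 3 h, with 65–80% at 24 h. Pellet, rinse and resuspend the cells in drug-free medium, including identically washed vehicle cultures and continuously treated ones. Measure before dosing and at 0, 3, 6 and 24 h after washout, expressing (EGFP − background)/mCherry relative to vehicle. For a new line, take 1, 3 and 30 nM through the same course, and select the lowest adequate dose whose recovery holds at 6 and 24 h.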